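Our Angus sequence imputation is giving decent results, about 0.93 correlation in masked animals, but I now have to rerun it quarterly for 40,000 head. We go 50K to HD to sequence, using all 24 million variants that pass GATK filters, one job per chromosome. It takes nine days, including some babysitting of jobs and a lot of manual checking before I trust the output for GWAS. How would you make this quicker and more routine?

I'd freeze the reference and impute only new animals each quarter, rerunning everyone annually when you update it.

1. Trim the variants. Keeping biallelic sites with a minor allele frequency above 0.5 to 1% in Angus should remove a large share, mostly ones that impute poorly. Retain known functional variants.

2. Phase the HD and sequence references once and reuse them, as bref3 for Beagle 5 or msav for Minimac4. Keep both steps, since going through HD usually helps accuracy.

3. Run job arrays of roughly 25 Mb chunks with 3 Mb overlaps and 5,000 animals each, so long chromosomes don't hold everything up.

4. Put it in Nextflow or Snakemake with fixed software versions and automatic retries at higher memory.

5. Replace manual checks with one report covering counts, allele frequencies against the reference and accuracy per chunk in a fixed masked set. Flag drops of more than about 0.02 from baseline. Also flag 1 Mb windows with unusually dense sequence variants and few HD markers to anchor them. These often impute poorly despite good averages, so check their accuracy before trusting hits there.

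Before switching, confirm that you match your current accuracy on the same variants, since dropping rare ones raises the mean by itself. For GWAS, store dosages as PGEN or BGEN and check for batch effects.

If everyone must be rerun quarterly, benchmark FImpute, which is very fast but gives hard calls without a per-variant quality score. One of those dense blocks can make it abort a chromosome. If so, exclude the block and report it as untested.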